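Three hours with the signalling protein IL-23 changes what certain mouse gut T cells appear able to do. Given a standard stimulus alone, they make almost no interferon-γ. Given the same stimulus after this priming, they include clear producers.

Vitamin B12 does something comparable to tuberculosis strains with a faulty MetH enzyme. By repressing their backup enzyme, it leaves them vulnerable to sulfonamide doses that they tolerate in ordinary medium. The mechanisms differ, but in each case the response to one input depends on another, and testing it alone understates it.

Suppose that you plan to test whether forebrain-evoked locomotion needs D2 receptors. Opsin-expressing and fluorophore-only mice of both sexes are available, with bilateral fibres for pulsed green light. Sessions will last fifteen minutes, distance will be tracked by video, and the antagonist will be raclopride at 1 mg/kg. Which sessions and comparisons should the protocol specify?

Here too, two inputs coincide. Light delivery is the apparently ineffective stimulus, and raclopride, like IL-23 or B12, alters the recipient. Understating the response to light would overstate what the opsin achieves under the drug, falsely suggesting D2 independence.

A clean drug-free control does not cover drugged mice. With raclopride, opsin-free animals can increase their movement during illumination enough to pass for responders. Flashes possibly rouse them, but the evidence is limited, so measure the effect locally.

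1. Test both groups with vehicle and raclopride, counterbalanced with a washout.
2. Use identical off, on, off periods, light power and prior exposure.
3. Calculate light-on minus baseline distance per minute, and compare the controls' two treatments first.
4. Within each treatment, subtract the control mean from the opsin mean, with a confidence interval.
5. Report survival only if that difference is reliably positive under raclopride. If both groups rise and the interval is wide, report dependence as unresolved.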